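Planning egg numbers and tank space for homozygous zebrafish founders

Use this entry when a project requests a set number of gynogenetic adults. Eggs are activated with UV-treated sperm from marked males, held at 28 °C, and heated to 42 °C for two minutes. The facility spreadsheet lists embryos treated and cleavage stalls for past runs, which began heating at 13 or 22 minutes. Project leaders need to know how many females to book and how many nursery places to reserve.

The spreadsheet stops at cleavage stalls, and both its start times fall in heat-sensitive stages. Stalls indicate doubling, but expect roughly two thirds of such embryos to be abnormal or dead within a day. Settle the timing before budgeting.

1. Plan on starting at 18 minutes. Tolerance is greatest in the roughly two-minute interval between pronuclear fusion and first prophase.
2. Fertilize in vitro, maintain 28 °C, and transfer in mesh-bottomed tubes, so that embryos share a stage and heating is abrupt.
3. Fix unheated samples every two minutes from 10 to 30 minutes and stain DNA, α-tubulin and γ-tubulin. Fusion may end a little earlier or later here.
4. Shock siblings from several clutches at two-minute spacing around that point, plus both historical times. Wider spacing can miss the peak.
5. Select embryos one division behind controls at 35–45 and 50–60 minutes. Keep one-cell and two-cell stalls, because both can thrive. Remove any with irregular cleavage or acellular patches.
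6. Record S, the fraction of treated embryos stalling cleanly; N, the fraction of those normal at one day; and B, the fraction of those with inflated swim bladders at five to seven days. Choose the start with the highest S × N × B. This check matters because the swim bladder evidence is limited and a gain per egg is unproven.
7. Verify 50 chromosomes in spreads, against 25 for haploids or 100 for tetraploids. Check that the paternal marker is absent, since ordinary fertilization also gives diploids.
8. Measure A, the fraction of those larvae reaching adulthood. Until then, allow for losing three quarters or more. Timing is not known to improve this step.
9. Calculate embryos to treat as adults wanted ÷ (S × N × B × A). Divide by usable embryos per female for the booking, and reserve adults wanted ÷ A nursery places. Add a margin, because clutches vary.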